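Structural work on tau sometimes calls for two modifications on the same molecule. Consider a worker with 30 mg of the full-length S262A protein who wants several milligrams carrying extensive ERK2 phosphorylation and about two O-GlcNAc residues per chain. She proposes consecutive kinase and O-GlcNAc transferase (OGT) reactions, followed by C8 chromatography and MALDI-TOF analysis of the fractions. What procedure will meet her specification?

Her tau would reach the column already phosphorylated. Although heavy phosphorylation improves glycosylation about 1.4-fold, the limited evidence shows no subsequent C8 enrichment detectable by MALDI-TOF. Unphosphorylated tau does enrich, which makes the opposite order workable, though not proven superior in yield or occupancy.

Tau (0.83 mM) is incubated with OGT (10 µM) and UDP-GlcNAc (10 mM) for three days at pH 7.6 and 31°C. After heating at 75°C and centrifugation, it is fractionated on C8 (21.5–41% acetonitrile, 0.1% TFA, 25 minutes). Fractions rich in sugar by mass and click labeling are pooled. The remainder is lyophilized, desalted and put through both steps again. About 10 mg should remain, averaging two GlcNAc.

The pool (100 µM) then receives activated ERK2 and Mg-ATP for five hours at 37°C, and is heated, centrifuged, desalted and lyophilized. It acquires about 17–19 phosphates, as unglycosylated tau does. S404 is fully phosphorylated, although sugar would reduce its phosphorylation by brain extract. She should adopt this order and verify her sites by NMR against an unglycosylated control.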